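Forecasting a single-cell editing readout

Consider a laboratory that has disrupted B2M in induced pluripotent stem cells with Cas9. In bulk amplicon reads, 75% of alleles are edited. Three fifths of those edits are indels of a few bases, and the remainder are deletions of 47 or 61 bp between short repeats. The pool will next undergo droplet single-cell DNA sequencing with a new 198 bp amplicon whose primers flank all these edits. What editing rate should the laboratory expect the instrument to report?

The two larger deletions shrink the product to 151 and 137 bp, below the roughly 170 bp at which recovery becomes suspect. Droplet assays can substantially under-report deletions exceeding about 40 bp in short amplicons, so flanking primers do not justify predicting 75%. Until the amplicon is validated, forecast E × (1 − L), where E is bulk editing and L is the share of edits that are long deletions. Here, 0.75 × 0.60 gives 45% reported, although true editing is unchanged. This estimate rests on sparse evidence; check it by comparing deletion lengths from both assays on one population.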